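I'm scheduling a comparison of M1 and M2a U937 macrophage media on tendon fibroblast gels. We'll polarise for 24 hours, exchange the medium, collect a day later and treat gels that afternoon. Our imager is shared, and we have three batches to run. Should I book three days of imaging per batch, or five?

Your booking depends on an earlier interval, the unsampled day after stimulation. Differences that arise quickly can be gone by collection. On cut plant stems, similarly, a suppressed bud can catch up with its rival, so that final lengths hide strong competition.

With THP-1 cells, that medium exchange discards the early M1 output of TNF-α, IL-1β and IL-18, and can abolish subset differences in compaction. If U937 cells behave similarly, extra imaging won't rescue you from a false negative.

Reserve time first to assay both days' media from all three batches. If the distinguishing cytokines drop, reconstitute the 0–24 hour factors from recombinant proteins, excluding the polarising agents, which affect gels themselves. Then book three days, imaging at 24, 48 and 72 hours, with room to verify that cocktail plus agents matches early medium.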